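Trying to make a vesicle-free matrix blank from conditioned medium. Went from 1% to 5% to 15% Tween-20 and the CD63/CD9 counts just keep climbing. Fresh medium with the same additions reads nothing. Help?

The Tween-20 is probably splitting your vesicles into fragments that still carry both CD63 and CD9. The assay counts those too, so signal can climb even at 15%, and adding more is unlikely to give you a blank. Dispersed clumps or better epitope access may also contribute. Less likely, Tween is making something secreted by the cells bind nonspecifically, which fresh medium wouldn't reveal.

For a matrix blank, I'd remove the vesicles physically, since detergent changes the matrix. Clear detergent-free medium at 2,000 g for 10 minutes, pass it through a prerinsed 100 kDa centrifugal filter and keep the flow-through. This also removes large proteins, so if those matter, spin at 100,000 g overnight at 4°C and take the upper two thirds instead.

To confirm, run untreated, Tween-treated and depleted medium alongside a detergent-free aliquot sonicated for about 20 minutes with cooling, so that few pieces carry both markers. Check the timing for your sonicator and medium with a 0 to 30 minute series. Sonication and depletion should both bring counts near background. Without a sonicator, try 1% Triton X-100 for 30 minutes and check that counts fall. Run the Tween sample on isotype capture beads too, where a high reading would indicate nonspecific binding. Then spike known vesicles into the depleted medium and look for 80 to 120% recovery.

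If counts remain after depletion, repeat it or use unconditioned medium incubated without cells. Keep Triton as a lysis control only, since it would destroy any vesicle calibrator you added to that blank.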